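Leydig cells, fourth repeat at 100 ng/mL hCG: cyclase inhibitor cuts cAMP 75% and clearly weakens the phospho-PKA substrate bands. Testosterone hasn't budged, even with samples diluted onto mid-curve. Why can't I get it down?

Your hCG dose is almost certainly saturating. Leydig cells have a large signaling reserve, and testosterone peaks at hCG concentrations that barely raise total cAMP. At 100 ng/mL, the remaining 25% can still drive full output. The bands can weaken anyway because the blot sums many substrates and PKA pools, while steroidogenesis may need only a small share of that activity.

Next time, run zero plus 0.001 to 100 ng/mL hCG in roughly threefold steps, with and without a 30-minute inhibitor pretreatment. Wash first to remove accumulated testosterone, omit any IBMX and collect at two to three hours. I'd expect a rightward shift with the same plateau, about fourfold if cAMP is well mixed and proportional to dose. Then work near the half-maximal dose, probably around or below 1 ng/mL.

If the curve doesn't shift, consider these in order:

- The PKA pool driving steroidogenesis may still be active, possibly saturated by local cAMP. Blot for StAR and try blocking PKA directly with Rp-8-Br-cAMPS at a few hundred micromolar, or by expressing PKI. Use the full hCG curve, since a competitive cAMP antagonist can also weaken bands without lowering maximal output.
- The assay may be reading something besides new testosterone. Test cell-free medium containing inhibitor, and confirm that 10 µM ketoconazole lowers the cells' output. Use serum-free medium if the background is high.
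- Another pathway, such as ERK, may be sustaining output. Try 10 µM U0126 with and without your inhibitor.

Once testosterone falls, check that about 10 µM 22(R)-hydroxycholesterol still supports normal production with inhibitor present. It bypasses StAR, so this separates reduced signaling from toxicity or direct enzyme inhibition.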